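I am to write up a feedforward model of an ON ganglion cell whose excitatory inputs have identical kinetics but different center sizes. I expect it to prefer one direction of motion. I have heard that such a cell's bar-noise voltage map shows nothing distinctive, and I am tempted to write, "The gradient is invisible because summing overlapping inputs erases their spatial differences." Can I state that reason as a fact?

No, I can only offer it as a possibility. Summation may hide the differences, but averaged somatic voltage may simply be an insensitive readout. An unremarkable map would not tell me which.

The effect itself I can state plainly for models like mine. Differences in input size or surround generate direction selectivity without a distinctive feature in the postsynaptic map, and optimized center size differences work nearly as well as kinetic ones. Inhibitory differences leave no signature either, so an untilted map could not exclude those.

Fortunately, mapping individual inputs bypasses both candidate problems. I will show independent black or white 20 µm bars perpendicular to the preferred axis and average each input's response in 20 ms bins until split halves agree. I will read kinetics at the central position and width at the response peak, then regress both against position along the axis.

My write-up will rest on those input maps and say, "The somatic map does not reveal this gradient, possibly because of summation or because averaged voltage is an insensitive readout."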